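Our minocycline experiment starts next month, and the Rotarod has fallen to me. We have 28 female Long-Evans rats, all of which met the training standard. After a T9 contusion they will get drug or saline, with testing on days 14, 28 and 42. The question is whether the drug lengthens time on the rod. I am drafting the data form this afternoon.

Passing training does not mean they will cooperate after injury. If up to half just let go, calling that 0 s could halve the drug difference and inflate the scatter. My form therefore asks first, "Did she grasp with her forepaws and struggle to stay on?" A blinded tester answers. Yes earns a latency, even zero. No, after a health check and two rested retries, earns a refusal code. I am specifying today that we average attempts, count refusals per arm, and run a second analysis zeroing them. Grasp is only a reasoned test, so a colleague will independently score the footage.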